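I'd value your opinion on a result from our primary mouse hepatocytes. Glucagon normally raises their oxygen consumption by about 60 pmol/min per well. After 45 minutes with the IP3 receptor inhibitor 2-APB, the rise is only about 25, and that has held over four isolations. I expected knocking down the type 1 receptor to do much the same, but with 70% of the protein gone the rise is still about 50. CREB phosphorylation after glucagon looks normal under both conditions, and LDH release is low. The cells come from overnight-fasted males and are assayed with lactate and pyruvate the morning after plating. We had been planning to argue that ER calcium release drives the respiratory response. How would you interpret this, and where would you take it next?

ER calcium release remains plausible, but these data don't establish it. My best bet is that the knockdown spared the response because type 2 is the predominant hepatocyte IP3 receptor, and 30% of type 1 remains. However, 2-APB also blocks store-operated calcium entry and can affect mitochondria. Normal CREB phosphorylation and low LDH exclude neither.

I'd first check the raw OCR, since if 2-APB raises resting respiration, an unchanged glucagon peak would look like inhibition. Pretreating hides that shift, so record before 2-APB, after it and after glucagon. Infer inhibition only if the rise from the pre-drug baseline is smaller than with vehicle.

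Next, measure glucagon-evoked calcium under both conditions. A signal that survives knockdown but falls with 2-APB would fit your model. Then knock down type 2, alone and with type 1, in vivo if your culture window is too short.

Alongside that, test BAPTA-AM on the OCR rise, check whether 2-APB lowers basal or FCCP-stimulated respiration, and briefly remove external calcium to separate release from entry. If respiration still rises with the calcium signal abolished, pursue PKA-driven gluconeogenic ATP demand.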